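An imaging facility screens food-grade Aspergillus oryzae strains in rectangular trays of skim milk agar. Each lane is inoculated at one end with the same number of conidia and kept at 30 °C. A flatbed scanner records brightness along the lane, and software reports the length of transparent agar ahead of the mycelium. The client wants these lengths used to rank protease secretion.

Hold the trays at 4 °C for 7 days before scanning, covered against drying, after 3 days of growth at 30 °C.

The reported length is L = D − M, where D and M are the distances reached by digestion and mycelium. In warmth, M can keep up with D, erasing the signal. Earlier scans may catch too little digestion. Cold essentially fixes M while secreted protease keeps increasing D, so L grows.

These timings are provisional, so check that marked fronts stay still and a known producer clears, then treat every lane identically.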